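A hasty reader of a standard stimulation assay would decide that certain mouse gut T cells cannot make the immune signal interferon-γ. Give them three hours with another signal, IL-23, and the same stimulation brings it out, possibly because they retain the receptor for that cue.

The export protein SEC23A is similarly easy to dismiss. Depleting it hardly slows deliveries to the cell surface until cargo is plentiful, probably because a sister protein copes with light loads. Each negative result depends on a second condition having been left out.

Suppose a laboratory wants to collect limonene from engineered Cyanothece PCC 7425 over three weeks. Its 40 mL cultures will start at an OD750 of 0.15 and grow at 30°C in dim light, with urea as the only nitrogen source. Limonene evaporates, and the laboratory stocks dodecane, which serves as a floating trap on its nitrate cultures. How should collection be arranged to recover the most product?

The solvent's clean record is another negative result from a single setting. Nitrate resembles the unprimed assay or the lightly loaded cell, while urea supplies the second condition. Trusting that record would suggest trapping from the first minute, and would overlook the harm.

Analogy only tells us where to look. It is a particular, unexplained fact about this strain that dodecane, well tolerated on nitrate, inhibits sparse urea cultures enough to outweigh the benefit of early collection. And whereas the immunologist wants to bring the hidden response out, the grower wants to avoid it.

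Start washed cells on 1 mM urea without solvent. At about 72 hours, add 8 mL dodecane and leave it there, feeding 1 mM urea every four days. Expect at best about half the nitrate yield. The timing is a starting point, so compare immediate, delayed and no overlay in triplicate, now and whenever the medium changes.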